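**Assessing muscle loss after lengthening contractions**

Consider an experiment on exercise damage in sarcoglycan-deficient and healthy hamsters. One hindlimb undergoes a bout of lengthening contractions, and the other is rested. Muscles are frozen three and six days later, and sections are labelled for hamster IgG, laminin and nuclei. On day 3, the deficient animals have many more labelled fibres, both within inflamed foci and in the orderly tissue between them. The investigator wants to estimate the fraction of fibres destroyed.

IgG entry records membrane permeability, which a fibre may survive. When one group has a fragile sarcolemma, equating uptake with death can exaggerate that group's loss.

Establish background staining and normal fibre size from each genotype's rested limbs. Then classify whole sections blind, with adjacent H&E sections for reference. A positive fibre is **necrotic** when infiltrating cells surround or invade it, and it is typically small or irregular. A positive fibre is **leaky** when it has normal size and shape, peripheral nuclei and no surrounding infiltrate. Tally regenerating and ambiguous fibres separately. For each animal, express each class as 100 × fibres in that class / all fibres.

Next, examine the corresponding tissue on day 6. Survivors should be full-sized and IgG-negative, with peripheral nuclei. Replacements should be small and centrally nucleated, and should express embryonic myosin. Dystrophic muscle regenerates even at rest, so judge this against the rested limb.

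The evidence for survival comes from a single autophagy-attenuated mouse line, which makes this check essential in hamsters. Without morphology or follow-up, report only increased permeability.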